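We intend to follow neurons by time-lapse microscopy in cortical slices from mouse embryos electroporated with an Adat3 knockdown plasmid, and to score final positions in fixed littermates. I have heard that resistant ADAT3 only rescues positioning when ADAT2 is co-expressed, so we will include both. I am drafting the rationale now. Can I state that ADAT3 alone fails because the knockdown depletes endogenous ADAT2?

No, that sentence turns one candidate explanation into a fact. You can state the effect itself firmly. Adat3 knockdown leaves roughly a fifth fewer neurons in the upper cortical plate, resistant ADAT3 does not repair this, and ADAT3 with active ADAT2 does. The defect is on-target and reflects lost catalytic activity.

The favoured explanation is that too little ADAT2 is available to rebuild sufficient enzyme. That is broader than your claim, since ADAT2 could be limiting without its level ever falling. The knockdown might lower it, or unpaired ADAT3 might aggregate or be unstable in neurons. Co-expression could help in each of these cases, so a successful rescue cannot choose among them.

Here is how I would set up the work.

1. Electroporate at embryonic day 14.5, with both subunits under neuronal promoters.

2. Include a non-targeting control and knockdown with empty vector, ADAT3, ADAT2 or both. Add ADAT2 and the pair without knockdown as overexpression controls.

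3. Adjust the ADAT3 dose in the presence of ADAT2. A DCX-promoter plasmid is fully effective at 0.75 µg/µl and only partly so at 0.5 µg/µl, but check your own.

4. Film the same groups that you fix, and score the fixed brains four days after electroporation, before birth gives stragglers time to catch up.

5. To examine your explanation, reproduce the groups in a manageable neuronal culture and blot both subunits in total and soluble fractions. Less total ADAT2 after knockdown would support depletion in those cells. ADAT3 that is present but poorly soluble without added partner would support aggregation.

For the draft, write: "ADAT2 will be co-expressed because resistant ADAT3 alone does not restore neuronal positioning, most likely owing to insufficient available ADAT2." Leave depletion out as a stated cause unless your own measurements support it.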